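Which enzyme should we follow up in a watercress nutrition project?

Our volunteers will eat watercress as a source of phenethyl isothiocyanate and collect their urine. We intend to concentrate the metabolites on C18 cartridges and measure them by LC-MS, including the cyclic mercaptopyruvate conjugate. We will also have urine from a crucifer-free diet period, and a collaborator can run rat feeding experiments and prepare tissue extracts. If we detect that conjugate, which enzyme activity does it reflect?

Most people would read it as a marker of transamination because the cysteine nitrogen is missing, but detecting it does not show how or when that nitrogen left. In fecal extracts from cabbage stem flea beetles, sulforaphane's version of this 4-hydroxy compound is accompanied by a 4-amino analogue that keeps the nitrogen. The analogue partly converts to the hydroxy compound during solid-phase extraction and preparative HPLC. That rests on unquantified observations and is not established for mammalian samples or your isothiocyanate, so test your own material.

Most importantly, inject urine that has not been through a cartridge, with the crucifer-free urine as a control. Search for a diet-dependent peak 0.984 Da below the hydroxy conjugate. The sulforaphane analogue elutes earlier on reversed phase, which gives you a place to start. Finding nothing leaves open conversion before analysis.

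If there is a peak, have your collaborator look for it in rats and feed them the [¹³C₃,¹⁵N]cysteine conjugate of phenethyl isothiocyanate. An amino form that retains the labeled nitrogen gains four daltons, while the hydroxy form gains three. They will then share a nominal mass, so tell them apart by retention time. Nitrogen retention will not identify the main route to the hydroxy form.

If you can isolate an amino fraction, reinject it over time. A fall in amino form with a rise in hydroxy form shows conversion in your hands. Say in your report that hydroxy values may include converted amino form.

For the enzyme question, start by trying tissue extracts to see whether each product needs a keto acid or oxygen. Enzymatic oxidation is a possible source of the amino form, and not every oxidation requires oxygen. Transamination could also run alongside it.

Report the conjugate as a urinary metabolite, and follow up both transamination and amino-group oxidation until an enzyme assay distinguishes them.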